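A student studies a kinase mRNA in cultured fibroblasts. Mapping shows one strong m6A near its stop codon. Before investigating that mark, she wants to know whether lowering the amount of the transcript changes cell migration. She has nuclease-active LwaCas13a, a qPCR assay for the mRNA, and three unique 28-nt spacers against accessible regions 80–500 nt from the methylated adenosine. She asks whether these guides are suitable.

Start from what produces the signal. When dead LwaCas13a carries a short-linked ALKBH5 catalytic domain, the signal comes from demethylating one base, and reach appears so narrow that the spacer should cover it.

Here the nuclease is active. Binding triggers cleavage, and cleavage destroys the message wherever the methyl group lies. Distance from the m6A therefore drops out of the design.

Use the three guides as planned. Calculate remaining mRNA as 2^(−ΔΔCt), normalised to a reference gene and a non-targeting guide, and compare migration using those that knock down well.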